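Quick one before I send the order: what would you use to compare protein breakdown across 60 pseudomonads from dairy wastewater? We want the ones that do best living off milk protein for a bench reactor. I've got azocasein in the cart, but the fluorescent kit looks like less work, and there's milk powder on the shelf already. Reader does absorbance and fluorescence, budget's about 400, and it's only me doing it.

Use the milk powder, keep the azocasein and skip the fluorescent kit, whose sensitivity you don't need. Add sodium caseinate, because growth on protein is what you're selecting for.

1. Spot all 60 on 2% skim milk agar, autoclaving the milk separately. Record halo and colony diameters at 24 and 48 hours.
2. Grow all 60 in triplicate in mineral medium with 0.5% caseinate as sole carbon source, at reactor temperature and pH. Start washed cells at OD600 0.02 and rank by growth rate and yield.
3. Run azocasein on supernatants from the best 12, precipitating with TCA, adding NaOH to the cleared liquid and reading at 440 nm.

Casein can cloud during digestion, so confirm the winners by colony counts, ideally in your own sterilised wastewater.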